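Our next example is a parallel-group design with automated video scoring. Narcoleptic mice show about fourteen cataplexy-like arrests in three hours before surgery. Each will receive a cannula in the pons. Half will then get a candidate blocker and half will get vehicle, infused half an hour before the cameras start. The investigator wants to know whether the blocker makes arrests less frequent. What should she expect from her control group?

She should expect almost nothing. Cannulation plus a recent vehicle infusion can remove about 95% of arrests, so fourteen becomes roughly 0.7. Intraperitoneal saline leaves counts near baseline, which makes it a misleading guide here. With controls so close to zero, she could see a large increase, but her blocker has hardly anything to block.

Have her plan on 5% of baseline and check 2% and 10%. The evidence is thin, so she should pilot vehicle in implanted mice. If counts collapse, she must raise them before testing suppression.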